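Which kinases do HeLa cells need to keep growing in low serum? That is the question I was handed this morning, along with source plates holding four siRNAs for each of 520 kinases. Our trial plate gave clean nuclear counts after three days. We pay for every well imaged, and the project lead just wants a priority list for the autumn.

I should pool each kinase's four siRNAs, 5 nM of each, and screen in independent duplicate, sorting by average plate-normalized score. Imaging them separately and averaging would quadruple the bill for a list that may be no more reproducible. The savings belong with untried sequences against my best candidates, because a pool's off-target effects will recur however often I repeat it.

Not every lab finds pools as good. To check ours, I'll duplicate a subset in both formats and compare how well each matches scores from a different vendor's siRNAs.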